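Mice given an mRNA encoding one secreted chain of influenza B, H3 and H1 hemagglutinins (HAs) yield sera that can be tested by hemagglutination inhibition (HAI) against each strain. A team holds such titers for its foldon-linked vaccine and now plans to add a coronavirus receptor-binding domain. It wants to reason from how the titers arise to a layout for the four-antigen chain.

HAI reflects antibodies that largely recognize folded HA. Signal peptide cleavage gives only the first antigen a free N-terminus, leaving the others tethered. If foldons made domains independent, order would be irrelevant. Yet an upstream domain can lower titers against B, and sometimes its neighbor, despite flanking foldons and long linkers. B may need that free end, though this is untested.

Therefore, keep the repeated foldons, but build signal peptide, B, H3, H1, then the addition. Because the mouse evidence is narrow, compare every strain's HAI against the original fusion.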